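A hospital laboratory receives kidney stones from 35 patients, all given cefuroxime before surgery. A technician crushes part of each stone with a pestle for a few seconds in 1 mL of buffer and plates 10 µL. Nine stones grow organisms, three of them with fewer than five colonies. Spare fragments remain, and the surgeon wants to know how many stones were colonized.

Why might nine be an undercount?

One colony represents 100 colony-forming units per mL, so sparse positives barely register. Organisms left inside coarse fragments can leave plates blank, and brief grinding may miss roughly a quarter of positive stones.

What should the technician do?

Beat each spare fragment once with metal beads in 1 mL of buffer, in a reinforced tube, for 15 seconds at about 8,000 rpm. Plate again and identify every colony type.

Won't beating kill the organisms?

Brief beating appears to gain more by release than it loses by killing. Evidence is limited, so compare equal-mass fragments both ways.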